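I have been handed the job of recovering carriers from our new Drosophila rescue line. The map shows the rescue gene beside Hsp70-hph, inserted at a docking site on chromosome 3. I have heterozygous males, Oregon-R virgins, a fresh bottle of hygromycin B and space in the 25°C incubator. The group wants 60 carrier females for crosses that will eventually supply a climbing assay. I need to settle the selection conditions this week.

My first thought is to find a dose that kills Oregon-R and use it. But that tells me nothing about carriers. Hsp70 leaks enough at 25°C for some markers, yet hph can need induction, and backing off the dose would invite escapers. G418 with nptII would be simpler, but the line is already made. I will plan on heat shock and calibrate it together with dose.

1. I will dry 8 mL of food per vial overnight, poke about 20 holes three-quarters deep, and add 160 µL of aqueous drug at 50 times the final concentration. It needs 48 hours to soak in.
2. I will test the real cross and Oregon-R alone over a dose series including water, both heated and unheated. Each condition gets four vials, with three pairs added on day 0.
3. At 24 hours, the heated set goes into a 37°C bath for 30 minutes, then back to 25°C. Submerging only three-quarters warms the eggs and larvae while giving the parents a refuge.
4. I will repeat this on days 3, 5 and 7, clear the parents from all vials, and count adults through day 21.
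5. I will divide each drug count by its water control under the same heat treatment. I want the lowest dose with no Oregon-R survivors and about 50% survival in the cross, all carriers by PCR. Much less would suggest weak induction or too much drug.
6. Carrier females per vial will equal the heated water yield times one quarter times the fraction of carriers surviving. I will divide 60 by that and add spares for missed virgins and infertile crosses.

The hygromycin evidence is only one cassette at one site, and the schedule may not be optimal. My unheated vials will show whether this insertion can manage without shocks. Since behavioural effects are unknown, the climbing flies will come from a later generation reared without drug or heat shock.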